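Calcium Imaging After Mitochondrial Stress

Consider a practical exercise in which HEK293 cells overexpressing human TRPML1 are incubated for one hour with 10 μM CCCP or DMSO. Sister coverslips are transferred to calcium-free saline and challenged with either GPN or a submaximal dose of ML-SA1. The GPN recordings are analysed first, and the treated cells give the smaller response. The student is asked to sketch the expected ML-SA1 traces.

Draw the CCCP trace taller than the control. Scaling it down to match GPN would overlook gating, since release depends on channel number multiplied by open probability and driving force. CCCP generates reactive oxygen species that keep TRPML1 opening more readily. This partly drains the lysosome, yet the gain in opening can outweigh the loss, even in overexpressing cells. Express each baseline-subtracted peak as a fraction of its DMSO control. A decrease for GPN paired with an increase for ML-SA1 suggests tonic channel activity. Saturating agonist or an almost empty store may erase the increase.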